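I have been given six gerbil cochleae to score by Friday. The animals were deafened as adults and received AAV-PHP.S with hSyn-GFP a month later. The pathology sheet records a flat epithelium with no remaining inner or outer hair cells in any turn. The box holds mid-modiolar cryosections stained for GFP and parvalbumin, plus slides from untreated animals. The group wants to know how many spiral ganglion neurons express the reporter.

Will these slides do? My worry with this vector would be inner hair cells, which it can label despite the synapsin promoter. Wherever they survive, thin sections sample too few, and I would want 220 µm sections perpendicular to the modiolus to see whole stretches of the row. These ears have no hair cells left, so there is no row to miss. The existing sections show the ganglion well. I will count total and GFP-positive neurons in each turn and report their densities and the labelled fraction beside the untreated values.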